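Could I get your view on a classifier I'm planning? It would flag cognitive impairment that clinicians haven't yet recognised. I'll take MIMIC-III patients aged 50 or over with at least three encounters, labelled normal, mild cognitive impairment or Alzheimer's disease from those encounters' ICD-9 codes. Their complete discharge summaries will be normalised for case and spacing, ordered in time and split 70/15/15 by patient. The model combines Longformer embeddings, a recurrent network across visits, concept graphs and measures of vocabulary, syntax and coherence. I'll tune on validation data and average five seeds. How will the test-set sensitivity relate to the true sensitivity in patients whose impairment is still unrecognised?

I start with where these language measures come from. Vocabulary, syntax and coherence markers of dementia were developed on patients' own speech and writing, and they rely on the impaired person producing the words. Discharge summaries are written by clinicians, often from templates, so here those measures mostly describe the author. Indirect clues such as falls or missed medication could survive, but I would expect them to be weaker.

Then I ask what makes a patient positive. An ICD-9 code generally exists because a clinician documented the diagnosis, often in that very summary. Normalising case and spacing leaves "Alzheimer's", "dementia" and "donepezil" intact for both Longformer and the concept graphs. This shortcut would have to be rare to be harmless, and it is probably present in most positives. Splitting by patient cannot help, because the test patients carry it too.

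Where, then, are the unrecognised patients? They have no code, so they are labelled normal. Training penalises the model for flagging them, and they never enter the sensitivity calculation.

I therefore expect test sensitivity to greatly overstate sensitivity in unrecognised impairment, which is likely to be poor. The test measures recovery of documented diagnoses, and no correction factor converts one into the other. I would train on notes preceding the first diagnosis or mention, and check how far performance falls when diagnostic terms and dementia drugs are masked. Even that is a proxy, so the real figure needs independent cognitive assessment of undiagnosed patients, probably outside MIMIC-III.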